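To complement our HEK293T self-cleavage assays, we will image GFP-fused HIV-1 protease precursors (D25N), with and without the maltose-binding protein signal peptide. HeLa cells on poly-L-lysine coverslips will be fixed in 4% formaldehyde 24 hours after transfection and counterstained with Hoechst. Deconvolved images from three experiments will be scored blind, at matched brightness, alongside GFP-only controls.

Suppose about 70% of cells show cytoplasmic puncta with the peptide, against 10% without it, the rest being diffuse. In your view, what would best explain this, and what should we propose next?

The best explanation is that the signal peptide redirects the precursor, most likely to intracellular membranes or vesicles. I would next identify the puncta by colocalization and fractionation.

This bacterial peptide has a hydrophobic core that can engage membranes or targeting machinery in mammalian cells. A shift from 10% to 70%, scored blind at matched brightness, is hard to attribute to expression level or to GFP, which both constructs carry.

Might HeLa cells process the precursor differently from HEK293T cells? That would matter if self-cleavage generated the pattern, but D25N inactivates the protease in both constructs, and both are compared in the same line. Basic targeting machinery is also common to both lines, so the choice of HeLa doesn't undermine this reading.

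Co-stain for ER, Golgi, endosomal and lysosomal markers, and use membrane flotation to distinguish membrane-bound protein from peptide-driven clusters. A variant with a disrupted hydrophobic core should return to a diffuse pattern if that core is responsible.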